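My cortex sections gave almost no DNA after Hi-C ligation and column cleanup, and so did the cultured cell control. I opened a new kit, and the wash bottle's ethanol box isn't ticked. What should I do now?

Most likely the wash concentrate never had ethanol added, so it stripped the DNA off your columns. Losing the cell control too points to a shared step.

1. Ask whether anyone added ethanol. If not, add the labelled volume of 96 to 100% ethanol and tick the box. If uncertain, prepare a fresh bottle.
2. Clean up a known amount of DNA ladder with the corrected wash, ideally alongside a saved aliquot of the suspect wash, and compare recovery by Qubit.
3. If recovery returns, repeat the cell control before using more cortex. Any saved wash flow-through is worth precipitating with glycogen, sodium acetate and ethanol.

If both washes fail, check the binding buffer ratio or use phenol-chloroform. If both work, check for lost nuclear pellets and inactive proteinase K.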